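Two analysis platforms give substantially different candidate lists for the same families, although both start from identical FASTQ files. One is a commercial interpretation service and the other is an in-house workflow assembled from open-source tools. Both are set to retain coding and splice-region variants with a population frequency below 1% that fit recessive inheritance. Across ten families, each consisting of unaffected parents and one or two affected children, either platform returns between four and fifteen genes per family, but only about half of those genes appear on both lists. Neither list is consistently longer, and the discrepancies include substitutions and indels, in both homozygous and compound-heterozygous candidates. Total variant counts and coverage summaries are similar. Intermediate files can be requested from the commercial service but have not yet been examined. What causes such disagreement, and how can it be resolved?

My best bet is that the platforms call mostly the same variants but annotate and filter them differently. A 1% cutoff may mean overall frequency or the highest frequency in any population, drawn from different gnomAD releases or a private database. "Coding" depends on whether one transcript or all are considered, and "splice region" may extend two, eight or twenty bases into the intron.

Next come genotype filters and inheritance rules. One platform may discard a variant when a parent has low depth or a missing genotype, while the other keeps it. They may also differ on requiring one allele from each parent, or sharing between affected siblings. Losing either member of a compound-heterozygous pair removes the whole gene, which magnifies small differences. Alignment and calling probably explain the remainder, especially in repeats and duplicated genes, since similar totals do not guarantee identical calls.

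Request the unfiltered, annotated VCFs and filter settings, including the reference build, target intervals and database versions. Put both call sets on the same build, then split multiallelic sites and left-align indels with bcftools norm. Take about twenty discordant candidates, from both directions, and find the first step at which each disappears. Is the variant called, do the family's genotypes agree and pass quality filters, do its gene, consequence and frequency match, and does it pass the inheritance rule? A few causes will probably explain most losses. Running their VCF through your annotation and filtering is a useful shortcut, because differences that vanish arose after calling.

Then standardize the definitions. I would use MANE Select plus MANE Plus Clinical transcripts, the highest frequency among well-sampled populations, and an explicit splice window, and flag uncertain parental genotypes instead of dropping them. A carrier parent can also be miscalled as homozygous reference, especially beside a repeat, so with two affected children, build compound-heterozygous pairs from their shared variants and use the parents afterward to rank and phase. Settle remaining genotype conflicts, including shared variants called in neither parent, in IGV, with Sanger sequencing for those that matter. Meanwhile, review the union of the lists, because the causal gene could be on only one.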